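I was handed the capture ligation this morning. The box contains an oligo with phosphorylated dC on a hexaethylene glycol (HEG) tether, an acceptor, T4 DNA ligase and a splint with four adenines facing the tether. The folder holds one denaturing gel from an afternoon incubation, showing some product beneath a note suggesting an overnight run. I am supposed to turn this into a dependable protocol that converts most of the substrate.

Those four adenines catch my eye before the incubation time does. They will tend to stack, so can the tether reach across them? HEG extends to 24.5 Å, and multiplying by 0.79 gives a usual span near 19 Å. For the spacer I use d = √[(3.3m)² + (20 sin(17.3° × m))²], with m one more than the base count. Four bases give about 26 Å, while two give 18.6 Å.

So the spacer has to shorten or loop out. Thymidines can loop, which should make them several times better than adenines at four bases and tens of times better at six. Waiting overnight would leave the poor fit untouched.

I'll order two thymidines as my working design, plus three as a check, since the calculation is only a guide and the looping is inferred. I'll use 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. In the time course, unreacted substrate will send me back to the spacer, and accumulating adenylate to ATP, pairing or time.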